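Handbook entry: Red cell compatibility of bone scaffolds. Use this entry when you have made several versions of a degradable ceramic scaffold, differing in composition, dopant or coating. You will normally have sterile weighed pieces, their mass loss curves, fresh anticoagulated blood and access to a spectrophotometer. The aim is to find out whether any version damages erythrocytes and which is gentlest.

Measure hemolysis at both 1 and 24 hours before passing any scaffold. Reactive ceramics keep altering their medium, so versions that all look harmless early may later cause heavy and very unequal lysis.

1. Set up separate triplicates for each time at 37 °C. Keep loading equal so that materials are comparable. An unvalidated starting point is 90 mg in 0.9 mL of 1% washed erythrocytes in sterile phosphate-buffered saline.
2. Include saline negatives, water-lysed positives and cell-free scaffold blanks for each time, since backgrounds drift overnight.
3. Pellet the cells and respin the supernatant, because debris scatters light.
4. Record A as the 541 nm absorbance minus the 700 nm absorbance, less the matching blank, to remove remaining background.
5. Calculate 100 × (A_sample − A_negative)/(A_positive − A_negative) with controls of the same age, so that cell aging is not blamed on the scaffold.
6. Report both percentages and rank on the later one. Mass loss does not reliably predict that ranking.

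This practice rests on limited evidence, and closed tubes probably overstate harm. Add 3 and 8 hours to locate onset in your material.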